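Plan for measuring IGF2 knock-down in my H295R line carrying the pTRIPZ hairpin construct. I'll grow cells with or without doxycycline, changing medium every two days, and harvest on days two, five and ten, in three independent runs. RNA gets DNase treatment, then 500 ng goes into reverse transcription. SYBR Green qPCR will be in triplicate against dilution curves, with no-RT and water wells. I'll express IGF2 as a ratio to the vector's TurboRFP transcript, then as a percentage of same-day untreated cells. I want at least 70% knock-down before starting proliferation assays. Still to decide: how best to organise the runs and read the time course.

The proposed ratio responds to TurboRFP as much as to IGF2, so it measures knock-down only if TurboRFP stays constant. In pTRIPZ, TurboRFP and the hairpin are transcribed together from the doxycycline-inducible promoter. Untreated cells contain only leaky transcript, while treated cells are likely to contain tens to hundreds of times more.

If the hairpin did nothing and TurboRFP rose 50-fold, normalised IGF2 would fall to 2% of control, an apparent 98% knock-down. An induction of just 3.3-fold would meet the 70% criterion with IGF2 unchanged. Changes in induction between days two and ten would also masquerade as a knock-down time course. Dilution curves, no-RT wells and water wells would all look fine, because both transcripts would be measured correctly.

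An endogenous reference could also shift, since losing IGF2 may slow growth and leave treated cultures less dense by day ten. Such changes are likely to be far smaller, and can be detected by checking that several candidates give steady Cq values from the equal 500 ng RNA inputs.

As written, the plan will almost certainly report success whether or not the hairpin works, so the reference must change first. IGF2 should be normalised to the geometric mean of two or three validated endogenous transcripts, such as TBP, HPRT1 and PPIA, with TurboRFP reported separately as evidence of induction. Each run should include paired treated and untreated cultures for all three days, harvested at the same interval after feeding, with each pair on the same qPCR plate. A non-targeting pTRIPZ line with and without doxycycline would show whether induction alone affects IGF2. Real knock-down should be emerging by day two and near its plateau by day five. Proliferation assays can begin if corrected IGF2 is at or below 30% of same-day controls on days five and ten across the runs, ideally with a matching fall in secreted protein.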